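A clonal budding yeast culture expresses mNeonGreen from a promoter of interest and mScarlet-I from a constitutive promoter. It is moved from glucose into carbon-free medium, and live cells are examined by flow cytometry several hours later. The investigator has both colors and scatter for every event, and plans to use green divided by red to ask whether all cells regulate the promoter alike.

**Would two ratio peaks establish two promoter states?**

No. Glucose withdrawal strongly acidifies only some cells. Their mNeonGreen dims while mScarlet-I stays bright, splitting the ratio even when expression is identical.

**Why doesn't the pH effect cancel?**

Although commonly quoted pKa values are similar, those reported in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. These predict a roughly threefold lower ratio at pH 5.

**What should the investigator measure?**

Drive mScarlet-I from the promoter of interest, revalidate it, and divide red height by forward-scatter height in single, unbudded cells.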